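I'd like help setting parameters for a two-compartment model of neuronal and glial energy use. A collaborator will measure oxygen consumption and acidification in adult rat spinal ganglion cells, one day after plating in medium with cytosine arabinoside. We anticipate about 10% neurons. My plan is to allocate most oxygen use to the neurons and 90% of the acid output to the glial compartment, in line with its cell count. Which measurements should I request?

The 90% allocation of acid output is the number to revisit. When these cultures lose most of their neurons, little acidification remains, just as little respiration does. The neurons' much greater size appears to be responsible. Your allocation would build in a large glial flux on the strength of abundance alone.

Ask your collaborator to deplete several sister wells of neurons by repeated medium washes soon after plating. They should run these with the complete cultures on the same plate the next day, then supply NeuN and DAPI counts for every well.

Let D be the depleted-well rate and C the complete-well rate, with d and c their respective counts of NeuN-negative nuclei. Compute f = (D/d) × (c/C), separately for oxygen and acid. This fraction covers all non-neuronal cells, including glia. As it comes from cells largely deprived of neuronal neighbors, include higher values in your sensitivity analysis.

Replace the count-based split with starting values of fC for the non-neuronal compartment and (1 − f)C for the neurons.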